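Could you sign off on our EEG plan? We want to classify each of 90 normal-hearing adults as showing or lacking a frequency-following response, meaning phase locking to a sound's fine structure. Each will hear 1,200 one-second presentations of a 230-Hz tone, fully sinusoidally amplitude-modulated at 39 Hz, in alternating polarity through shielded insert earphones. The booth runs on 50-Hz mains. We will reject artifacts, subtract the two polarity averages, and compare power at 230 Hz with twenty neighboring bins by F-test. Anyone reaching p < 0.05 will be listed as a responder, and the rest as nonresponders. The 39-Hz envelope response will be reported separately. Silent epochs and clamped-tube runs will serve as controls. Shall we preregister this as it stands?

Let me start with what lands in the analysis window. One-second epochs give 1-Hz bins, so your neighbors span roughly 220 to 240 Hz. Mains harmonics at 200 and 250 Hz miss them. The sixth envelope harmonic, at 234 Hz, falls inside, but polarity subtraction should largely cancel it. Earphone leakage survives subtraction, but shielding and clamped runs cover that. Cochlear microphonic survives too, although I would expect a modest contribution at this frequency with scalp electrodes and moderate levels.

Now, could someone phase-lock perfectly well and still fail? Your test needs about 3.2 times the neighboring power, so a tense participant faces a higher bar than a relaxed one. Twenty minutes of averaging helps considerably, provided there is a reasonable scalp signal at 230 Hz.

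That proviso bothers me. From general knowledge of this response, the scalp signal sums several generators with different delays. At 230 Hz, a difference of about 2.2 milliseconds puts two of them in opposite phase, which is quite plausible along the brainstem. A healthy listener could therefore have a cancellation dip near your carrier. It would repeat on retesting, and both controls would look fine.

Does the stimulus offer a way around that? Full modulation puts sidebands at 191 and 269 Hz, each at half the carrier amplitude. They also invert with polarity, so responses to them survive subtraction and reflect fine-structure locking. They are driven more weakly, but the generators combine at different phases there. Your rule could thus call someone a nonresponder while their own spectrum shows the very thing you defined. I cannot say how often, but I am sure that one nonsignificant bin cannot establish absence.

So I would not sign it yet. Keep the recording as designed, but preregister tests at 191, 230 and 269 Hz, corrected for multiplicity, with any significant component counting and with mains and envelope harmonics excluded from the noise bins. Label everyone else as "response not detected," alongside their noise floor.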